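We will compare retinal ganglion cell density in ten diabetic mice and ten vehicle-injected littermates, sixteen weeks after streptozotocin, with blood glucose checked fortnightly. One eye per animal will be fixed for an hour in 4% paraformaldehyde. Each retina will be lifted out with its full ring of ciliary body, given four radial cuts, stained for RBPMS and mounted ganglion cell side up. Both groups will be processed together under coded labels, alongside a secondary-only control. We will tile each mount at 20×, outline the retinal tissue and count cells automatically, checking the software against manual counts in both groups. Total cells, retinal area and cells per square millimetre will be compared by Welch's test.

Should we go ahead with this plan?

My first thought on reading this was that density could mislead, since a retina that shrinks or stretches during mounting changes its cells per square millimetre without losing a neuron. However, you report total cells and area separately, so that would be apparent. Counting the whole mount also removes the usual worry about sampling fields along the steep gradient from centre to periphery.

I also wondered about the attached ciliary body, which could inflate the area or make the edge curl. Your outline is drawn around retinal tissue, from which the ciliary body is readily distinguished, and four radial cuts should relieve the tension in the ring. Keeping it actually helps show that the far periphery has been recovered, making the totals more trustworthy.

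Diabetes might weaken RBPMS staining or raise autofluorescence enough for the software to perform differently between groups. Manual checks in both groups and the secondary-only control address this reasonably well, while coded, simultaneous processing guards against batch effects and observer bias. An hour of fixation is suitable for this stain, and fortnightly glucose readings will reveal any mouse that never became diabetic or later recovered.

I am less sure that you will see a difference, because loss at sixteen weeks may be modest relative to the variation among ten animals. That limits what a null result can exclude, but it does not bias the comparison. With one eye per mouse, you are not counting any animal twice, and Welch's test accommodates a more variable diabetic group.

I would go ahead with the plan as written.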